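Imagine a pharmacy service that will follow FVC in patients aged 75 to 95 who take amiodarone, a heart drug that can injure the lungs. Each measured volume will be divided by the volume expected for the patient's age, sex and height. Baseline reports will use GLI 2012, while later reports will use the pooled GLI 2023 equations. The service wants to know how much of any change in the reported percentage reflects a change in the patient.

Compare both references across the patients' ages, sexes and heights before switching, and score every visit under both GLI 2023 and GLI 2012 Other.

For measured volume V and prediction R, the report is P = 100V/R. Switching leaves V unchanged, so

P(new) = P(old) × R(old)/R(new).

At average height, the GLI 2023 prediction exceeds every 2012 group's after about 78 in women and 91 in men, and earlier in taller people. The multiplier then falls below one, even for European ancestry.

Taking logarithms and differentiating with age gives

relative change in P = relative change in V − relative change in R.

In late life, R declines about a quarter to a third more slowly in relative terms under GLI 2023. Identical measurements thus produce a more negative trend in P.

An average must lie within its inputs, whereas a refitted regression need not. Other averages the four 2012 predictions, so it stays within their range and keeps their trajectory.

Recalculate the baselines, and report each patient's change separately under GLI 2023 and Other.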